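A balance beam is meant to expose clumsy mice by slowing them down. As you may remember, though, a mildly impaired animal can drop onto its belly and haul itself across in normal time, so you have to score how it travels.

Cell biologists meet something similar with lamins, the proteins that mesh together beneath the nuclear membrane. A mutant that meshes badly can still look properly placed, because a fatty tail holds it there. In both cases a substitute conceals the loss, which brings me to your plan.

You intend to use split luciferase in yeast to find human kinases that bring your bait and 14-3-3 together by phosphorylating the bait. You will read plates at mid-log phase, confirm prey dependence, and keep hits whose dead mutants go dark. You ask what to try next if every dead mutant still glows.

Light tells you as little about means as a crossing time does. Your prey binds many kinases, and a dead one might fasten it to the bait, as the tail fastens the lamin. That probably happens in two-hybrid growth assays. With luciferase it is only my suspicion, but starting over could waste real candidates.

Keep those hits, with phosphorylation marked as unresolved. You have no known tail to clip, so put the bait into mammalian cells with active kinase, dead kinase or empty vector. Check expression, then measure phosphoprotein stain against total bait, and prey-bound bait against input. Pursue any kinase whose active form reproducibly beats both controls in both assays.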